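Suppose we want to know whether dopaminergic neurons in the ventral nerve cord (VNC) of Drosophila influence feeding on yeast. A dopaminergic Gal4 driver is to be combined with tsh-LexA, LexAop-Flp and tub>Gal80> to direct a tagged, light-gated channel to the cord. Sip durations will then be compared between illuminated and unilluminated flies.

A behavioral response to activation can come from any cell that carries the channel, including cells the genetic design was meant to exclude. With the serotonergic driver Trh-Gal4, this same tsh flip-out leaves a few brain neurons labeled, in the lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) groups. The longer sips it produces in starved flies must therefore be assigned to the VNC, SEL and PLP cells together.

That pattern is established for the Trh combination, so a dopaminergic version needs its own examination. Dissect the brain and VNC from several flies of the genotype used for feeding, and image the channel's tag. Keeping the settings fixed, image the full driver to show that brain cells can be detected, and siblings without the channel to show background.

If cell bodies appear only in the cord while the full driver shows clear brain cells, describe the line as VNC-restricted within detection limits. If any appear in the brain, images cannot tell you whether they influence feeding, so credit any change in sipping to all the labeled groups.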